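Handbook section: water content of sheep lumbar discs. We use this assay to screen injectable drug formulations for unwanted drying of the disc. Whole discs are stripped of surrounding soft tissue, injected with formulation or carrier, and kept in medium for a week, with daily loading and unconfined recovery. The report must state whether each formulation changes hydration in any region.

1. Randomize some discs from every sheep to sampling on dissection day. Carrier controls can gain outer annulus water in culture, making unchanged treated tissue seem dry. Fresh discs reveal which group shifted.

2. Pilot fresh against carrier discs before screening. Evidence for swelling is thin, varies between labs and may not transfer from cattle.

3. Keep rinses identical and harvest at one point in the loading cycle, since both can affect water content.

4. Cut about 50 mg each of outer annulus, inner annulus and nucleus. Pooling could hide swelling at the rim.

5. Weigh at once to limit evaporation, then freeze-dry to constant mass. Calculate percent water as 100 × (wet − dry)/wet.

6. Estimate all three pairwise group differences with multiplicity-adjusted intervals. Include sheep in the model, because animals differ.

7. Report drying when treated tissue falls below fresh, and report any carrier gain separately. Call treated tissue unchanged only if its interval against fresh fits a preset margin, since nonsignificance may reflect noise. Absent swelling does not establish protection.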